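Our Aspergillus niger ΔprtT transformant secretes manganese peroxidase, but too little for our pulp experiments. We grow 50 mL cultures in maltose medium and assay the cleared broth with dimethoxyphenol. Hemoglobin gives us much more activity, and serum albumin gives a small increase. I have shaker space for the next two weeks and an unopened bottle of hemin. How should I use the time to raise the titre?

Give soy and milk the first flasks. Neither supplies heme, yet they can reproduce hemoglobin's boost even in a ΔprtT host. Albumin recovers only a little of it, so your comparison does not establish a heme shortage.

1. Autoclave 50 g/L stocks of soy protein and skim milk for 15 minutes. Filter the hemoglobin, since autoclaving it can cost over half the titre.
2. Run each at 2.5, 5 and 7.5 g/L, expecting soy to work near 5 and milk near 7.5. Include unsupplemented, hemin-only and hemin-plus-soy flasks.
3. Put 5 g/L casamino acids in everything to help separate out nutritional effects. Grow at 25 °C, initial pH 4.5 and 200 rpm, assaying daily for four days.
4. Calculate (supplemented − unsupplemented)/(hemoglobin − unsupplemented) from blank-corrected activities at matching days and doses.

A value near or above one means you can do without added heme, so spend week two tuning that protein. Hemin may do nothing, but laboratories disagree, so judge it in your strain using a fresh solution.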